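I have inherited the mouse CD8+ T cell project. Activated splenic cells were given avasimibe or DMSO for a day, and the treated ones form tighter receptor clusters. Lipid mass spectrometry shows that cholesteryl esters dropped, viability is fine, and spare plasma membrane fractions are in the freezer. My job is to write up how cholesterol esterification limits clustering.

Falling esters cannot tell me why clustering changed. In activated human CD4+ cells, avasimibe also suppresses glucosylceramide synthase, raising membrane ceramide and lowering hexosylceramide roughly as much as the synthase inhibitor D-PDMP. That evidence is thin and mice may differ, so I'll measure both lipids in our fractions. Then I'll score clustering with DMSO, avasimibe, pactimibe at matched ester depletion, and the selective synthase inhibitor eliglustat. D-PDMP has too many side effects to decide this. If only eliglustat copies avasimibe, I favour the synthase. If only pactimibe does, with sphingolipids unchanged, I favour esterification.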